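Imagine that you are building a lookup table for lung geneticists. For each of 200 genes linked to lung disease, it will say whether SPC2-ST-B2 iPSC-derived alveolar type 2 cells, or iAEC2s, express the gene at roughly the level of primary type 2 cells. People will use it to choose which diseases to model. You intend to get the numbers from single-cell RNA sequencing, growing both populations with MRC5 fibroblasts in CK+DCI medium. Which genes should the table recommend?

Every number in that table begins as RNA in a cell on the morning of harvest. The cell has been responding to its neighbors for days, and sequencing records that response along with everything else. Sorting away the fibroblasts removes their RNA, but it leaves their effect on the epithelium in your data.

You might hope that the effect cancels when both sides get the same neighbors. Here it doesn't. Most primary adult cells still express SFTPC after three weeks with MRC5 in CK+DCI. Give these iAEC2s five MRC5 cells apiece, and within one week SFTPC and NKX2-1 fall and a group of cells high in KRT17, KRT8 and CLDN4 appears. The overall match to primary cells gets worse.

Think what that does to your table. SFTPC and NKX2-1 are both lung disease genes. You could steer a geneticist away from a useful model because of fibroblasts she never meant to add.

So grow the iAEC2s without feeders, and let the primary cells keep theirs. Three weeks before capture, put 5,000 sorted primary cells and 50,000 MRC5 cells on each insert, and don't passage them. One week before capture, set up the faster-growing iAEC2s in Matrigel droplets at 400 cells per microliter. Feed both with CK+DCI. On the day, sort for live cells, and for EPCAM in the cocultures. Leave the SFTPC reporter out of your gates, or you will hide drifting cells and flatter the line.

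Sequence uncultured cells from the same donors too. Primary cells turn down maturation and immune genes in culture, so an apparent match might only mean that both sides are low.

Then report each gene against both references, noting that feeders and culture time also differ. Expect real gaps, since iAEC2s remain less mature and more proliferative. Recommend the genes whose expression in feeder-free iAEC2s approaches that in the uncultured donor cells.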